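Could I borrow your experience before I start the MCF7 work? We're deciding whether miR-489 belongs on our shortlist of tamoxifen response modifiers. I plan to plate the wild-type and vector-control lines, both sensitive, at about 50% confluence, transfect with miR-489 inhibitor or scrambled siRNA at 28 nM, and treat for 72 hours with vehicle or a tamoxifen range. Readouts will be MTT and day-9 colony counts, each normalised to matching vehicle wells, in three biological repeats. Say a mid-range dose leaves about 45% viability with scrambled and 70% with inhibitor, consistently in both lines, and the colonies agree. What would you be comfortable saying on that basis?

Following the cells through the experiment, they take up inhibitor over the first several hours, it binds their miR-489, and the proteins normally repressed rise over the next day or two. Meanwhile, tamoxifen dampens oestrogen receptor signalling and the cells accumulate in G1. Chemically stabilised inhibitors generally last several days, so miR-489 should still be suppressed at the MTT reading. Inhibition may fade by day 9, but colonies record which cells survived and kept dividing earlier, and fading would tend to shrink the difference.

The inhibitor also meets other RNAs, so could the protection be off-target? Your scrambled cells experience the same lipid and nominal oligonucleotide dose, which covers much of the transfection stress, although an siRNA duplex isn't a perfect chemical match. An unintended interaction would have to remove nearly half of tamoxifen's effect, from 55% inhibition to 30%. At a modest 28 nM, that is possible but less likely than loss of miR-489 activity. Both lines share the MCF7 background and would share any such interaction, so this limits mechanistic claims without undermining a shortlist decision.

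Cells starting at 50% confluence may also become crowded in vehicle wells, letting faster-growing treated cells catch up and look resistant by MTT. However, sparsely plated colonies don't face that ceiling or depend on dye reduction, so their agreement makes crowding or altered metabolism an unlikely explanation.

On those results, I'd shortlist miR-489 and be comfortable saying that a miR-489 inhibitor reduces tamoxifen sensitivity in two sensitive MCF7 lines, raising relative viability from about 45% to 70% at that dose, with matching gains in colony formation. That supports endogenous miR-489 contributing to the tamoxifen response. An independent way of removing it, and a mimic to look for the opposite shift, belong in the follow-up.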